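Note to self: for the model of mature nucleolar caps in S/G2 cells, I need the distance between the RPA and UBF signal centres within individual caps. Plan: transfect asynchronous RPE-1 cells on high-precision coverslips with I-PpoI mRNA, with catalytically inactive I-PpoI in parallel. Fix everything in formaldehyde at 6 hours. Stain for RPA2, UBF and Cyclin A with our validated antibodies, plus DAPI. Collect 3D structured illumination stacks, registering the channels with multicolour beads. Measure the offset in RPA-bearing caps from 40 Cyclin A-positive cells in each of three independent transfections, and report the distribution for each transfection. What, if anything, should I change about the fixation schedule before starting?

The six hours have to cover translation of I-PpoI, cutting, movement of rDNA to the nucleolar edge, and resection. Delivered mRNA should give active enzyme within an hour or two, and silencing and cap formation should take another hour or two, with RPA loading alongside. That leaves most responding cells a couple of hours with established caps before fixation.

Uneven uptake and repeated cutting mean that the caps will differ in age. This would matter if you were estimating how quickly the offset develops, but you want its distribution in formed caps. Requiring an RPA-bearing cap already selects for segregation and resection, so a time course would mostly answer a different question.

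The competing clock is the cell cycle. S and G2 together last roughly ten hours, and the damage checkpoint should hold cells there, so few will escape through mitosis. RPE-1 cells have working p53, and sustained damage can eventually make arrested G2 cells lose Cyclin A. After only four or five hours of damage, that may remove some G2 cells from your sample, but it should leave plenty. Fixing much later would worsen that loss. Even if only a fifth of the cells are Cyclin A-positive and a quarter of those have suitable caps, a coverslip of fifty thousand offers 2,500 candidates for your forty.

Formaldehyde immobilises chromatin-bound proteins over minutes, whereas caps reorganise over tens of minutes to hours, so fixation should preserve their broad arrangement. A few percent shrinkage would alter a 200 nm offset by about ten nanometres, comparable to bead registration error and unaffected by the hour you choose. The inactive enzyme, fixed at the same time, will show whether transfection stress alone produces caps.

I would change nothing in the schedule, and fix both conditions at six hours in all three transfections. I am fairly confident that this will provide enough mature caps, although the timings above are estimates. When you enter the distributions in the model, describe them as offsets in RPA-bearing caps of Cyclin A-positive cells six hours after transfection.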